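# Set the charge injection baseline after sterilising hydrogel-coated electrodes

Platinum electrodes coated with conductive hydrogel have a lower charge injection limit (CIL) after drying and ethylene oxide sterilisation, so the as-fabricated value can overstate safe charge. Charge storage capacity initially looks unchanged and misses the loss. Measure CIL after sterilisation and full rehydration, and use that as your baseline. The drop's size must come from your own arrays, but expect low-swelling coatings to keep several times the CIL of bare platinum in rat brain.

Comparing fresh with sterilised arrays is not like-for-like, because drying, ageing, handling and earlier testing accompany the gas exposure. Ethylene oxide may react with amine groups in the hydrogel, but drying or incomplete rehydration could instead slow ion movement. The later baseline is useful either way.

1. Soak arrays in buffered saline for 24 hours, then record CIL, impedance and charge storage capacity.
2. For CIL, apply charge-balanced biphasic pulses of fixed phase width, such as 100 microseconds. Subtract the access voltage from the voltage ending the cathodic phase, and raise the current until this polarisation reaches −0.6 V against Ag/AgCl. CIL equals that current times phase width, divided by geometric area.
3. Dry for at least 24 hours, sterilise, aerate, soak for another 24 hours and repeat the measurements.
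4. Average the sites within each array and calculate its after-to-before ratio. Judge later changes against the sterilised value, so that processing losses are not blamed on insertion.
5. Insert test arrays into 0.6% agarose at 2–6 mm/s, expecting little electrical change. Inspect them visually, because normal readings can miss detachment elsewhere on the array.

Inserting a low-swelling coating once, dry, is workable, but is not shown to be better in tissue, where it can still detach.

Saline values do not establish safe limits in tissue, so recheck polarisation after implantation. CIL testing of coated electrodes can cause severe adverse effects in awake rats, so use light anaesthesia and 25 microsecond pulses, staying within both 2 mA and bare platinum's limit. Compare only matching pulse widths.

Only if you want to recover the lost CIL do you need a further check: dry a measured batch equally, sterilise half, and retest both halves after short and 24-hour soaks. Recovery with soaking points to rehydration, a lasting loss only in sterilised arrays points to sterilisation, and a lasting loss in both points to drying or retesting.

The drop holds for low- and high-swelling PEDOT/PVA-taurine on platinum ring arrays in saline with 100 microsecond pulses. Check before relying on fresh values with other coatings or sterilisation methods. As-fabricated values remain appropriate for monitoring fabrication, but by default, use the sterilised, rehydrated CIL as your pre-implant baseline.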